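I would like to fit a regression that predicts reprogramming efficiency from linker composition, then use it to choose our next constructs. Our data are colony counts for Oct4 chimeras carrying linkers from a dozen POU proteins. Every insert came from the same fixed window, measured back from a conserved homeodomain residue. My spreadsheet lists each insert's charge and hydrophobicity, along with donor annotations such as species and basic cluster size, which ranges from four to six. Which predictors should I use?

The clusters vary in size while your window stays fixed. Longer clusters can therefore spill into the inserts, and your regression would learn their effect as "linker charge."

Reannotate before fitting. Line up each complete donor cluster with Oct4's at both edges, allowing an internal gap, and flag inserts containing cluster residues. Remake those with donor sequence stopping before the cluster, followed by Oct4's entire cluster, whatever length results. A single stray arginine may matter greatly, though support is narrow. Assay old and remade versions beside wild type at equal expression, and train on the remade ones.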